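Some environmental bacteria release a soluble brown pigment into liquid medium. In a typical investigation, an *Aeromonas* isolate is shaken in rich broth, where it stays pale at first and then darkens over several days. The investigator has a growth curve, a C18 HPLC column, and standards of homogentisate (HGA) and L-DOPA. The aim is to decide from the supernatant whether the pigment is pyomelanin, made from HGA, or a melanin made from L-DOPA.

An analysis of dark broth may show only L-DOPA and so assign a pyomelanin to the wrong pathway. Colour lags behind free HGA, probably because HGA oxidizes quickly while its products go on polymerizing. Even a culture that is still darkening may have lost nearly all of it. L-DOPA alone proves little, since unpigmented cultures can contain it too.

Collect the sample when browning first becomes visible, judged by eye or by the absorbance of filtered supernatant at 400 nm. Add no delay, because half a day can cost most of the signal. If several samples are possible, bracket the onset at intervals of 12 h or less.

Remove the cells, add 100 µL of glacial acetic acid per mL of supernatant, centrifuge again, and store at −20°C. Monitor HGA at 290 nm and confirm the peak by spiking with standard. If brown broth lacks HGA, sample earlier before excluding pyomelanin.

This timing rests mainly on one strain, so check it with a time course for other organisms or media.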